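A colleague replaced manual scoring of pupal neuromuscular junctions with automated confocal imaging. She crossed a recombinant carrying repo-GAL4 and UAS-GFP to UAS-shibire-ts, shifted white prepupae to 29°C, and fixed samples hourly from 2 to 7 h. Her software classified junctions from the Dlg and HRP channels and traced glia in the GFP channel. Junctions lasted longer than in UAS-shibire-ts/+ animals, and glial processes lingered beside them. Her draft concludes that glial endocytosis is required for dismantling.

A repo-GAL4 chromosome can preserve junctions without any shibire, and this includes GFP-carrying recombinants. Half or more may remain at 7 h at 29°C, even though UAS-only animals dismantle almost normally. Software will measure that background as faithfully as a real effect, so most of the difference in this draft could belong to the driver. The lingering processes do not settle the matter, since they can also accompany arrest in driver-only animals.

I recommend repeating the experiment as follows.

1. Cross the exact GFP recombinant to the background strain, in parallel with the experimental and UAS-only crosses. This matters more than hourly sampling, so drop time points if necessary.
2. Begin testing another driver alone now. Gliotactin-GAL4 labels junctional glia, although its baseline must be measured.
3. Grow all genotypes at 18°C, warm their white prepupae together, and use identical imaging settings.
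4. Make muscle 4 in A3 at 7 h the main endpoint. Have the software report postsynaptic arrest for unbroken Dlg around boutons with no filopodia. It should separately report presynaptic arrest for at least two distinct, connected boutons in HRP.
5. For each output, subtract the larger control proportion from the experimental proportion. Bootstrap whole pupae to obtain the interval.
6. Compare glial processes with those of driver-only animals at 2-5 h, as they have normally mostly withdrawn by 5 h.
7. If the recombinant has a high baseline, backcross or replace it. Higher throughput cannot widen the gap between that baseline and complete arrest.
8. Check developmental landmarks, and seek the same effect with an independent driver that has little background.

The driver effect is thinly documented and its cause is unknown, so her stock may prove unaffected. If its baseline is near zero, her original comparison stands.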